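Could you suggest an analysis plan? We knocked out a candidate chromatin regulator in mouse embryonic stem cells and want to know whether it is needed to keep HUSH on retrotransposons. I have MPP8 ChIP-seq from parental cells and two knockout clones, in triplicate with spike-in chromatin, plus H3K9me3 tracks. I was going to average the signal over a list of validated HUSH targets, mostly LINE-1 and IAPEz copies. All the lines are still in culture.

Add TASOR ChIP-seq in the parental line and both clones before you draw any conclusion about HUSH. TASOR defines the complex, whereas MPP8 also binds chromatin independently, notably at LTR elements occupied by TRIM28. At an IAPEz copy, MPP8 can therefore rise while HUSH leaves. Your validated list offers no protection, because both complexes can occupy one element. Spike-ins and replicates cannot tell you which complex carried the protein.

1. Tag endogenous TASOR if you can, since its antibodies are problematic. Profile it alongside MPP8 in every line, and obtain a TRIM28 profile.

2. Sort the parental peaks into those with both subunits and those with MPP8 alone. Do not use H3K9me3 to define targets, because more than half of TASOR peaks can lack it and many MPP8-only sites carry it.

3. Split the targets by TRIM28 occupancy, H3K9me3 and repeat family. Keep LINE-1 and LTR elements apart so that opposing changes cannot cancel.

4. Calculate log2(knockout/parental) from normalized signal for each subunit in each class, and read HUSH occupancy from TASOR. Where TASOR falls and MPP8 rises, report HUSH loss with increased independent MPP8 binding.

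5. Examine the MPP8-only sites as an internal control. A parallel gain at those bound by TRIM28 points to an effect outside HUSH.

6. Check subunit levels by immunoblot and their association by co-immunoprecipitation. If both are preserved while TASOR leaves chromatin, that supports a targeting defect. Blot for LINE-1 ORF1 protein as a functional readout.

Evidence for this discrepancy comes from one cell type and supplies no correction factor, so your own TASOR profiles must settle it. Movement of freed MPP8 to TRIM28 complexes is still a hypothesis. Until you have those profiles, describe your result as a change in MPP8 binding, with HUSH occupancy at TRIM28-bound sites unresolved.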